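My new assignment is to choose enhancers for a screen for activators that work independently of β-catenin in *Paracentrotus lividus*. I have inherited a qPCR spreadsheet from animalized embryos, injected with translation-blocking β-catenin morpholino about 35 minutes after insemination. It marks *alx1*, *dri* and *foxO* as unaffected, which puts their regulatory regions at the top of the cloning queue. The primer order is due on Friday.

Such numbers arise when embryos make β-catenin before the morpholino arrives. That protein remains, and approximately 20 minutes of translation after fertilization gives near-control skeletogenic expression despite animalization. My leading candidates are therefore dependent genes whose requirement was already met.

I will hold the order, inject unfertilized eggs, and repeat the qPCR at around 10 hours beside late-injected and untreated siblings. That also checks the timing, which rests on limited evidence. Only genes that withstand the block before fertilization will enter the screen, and I expect these three to drop out.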